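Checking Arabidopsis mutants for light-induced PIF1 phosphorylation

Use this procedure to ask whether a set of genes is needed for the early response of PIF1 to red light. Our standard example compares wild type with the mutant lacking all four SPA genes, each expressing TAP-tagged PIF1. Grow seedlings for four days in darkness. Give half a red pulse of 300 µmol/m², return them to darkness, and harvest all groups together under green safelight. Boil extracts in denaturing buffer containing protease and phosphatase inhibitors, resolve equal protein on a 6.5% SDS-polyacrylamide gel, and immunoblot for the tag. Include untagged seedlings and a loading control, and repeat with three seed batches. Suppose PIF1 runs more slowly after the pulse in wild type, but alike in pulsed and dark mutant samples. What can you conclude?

Start with the wild type. Red light activates phytochrome, which triggers phosphorylation of PIF1 at multiple sites within minutes, and the slower band is the familiar signature of that response. Its appearance shows that the pulse worked, that the modification survived extraction, and that the gel resolves it. Untagged seedlings establish that the bands belong to TAP-PIF1.

Some phosphorylation leaves a protein's mobility unchanged, so could the mutant be responding normally without showing it? That would require the same modifications to slow PIF1 from one genotype but not from the other. Here both carry the same tagged protein, which is denatured in the same buffer and run under the same conditions. If the mutant phosphorylated PIF1 as wild type does, its band would shift too. A few sites could still be modified invisibly, but that would itself be a departure from the normal response, and would leave the answer to our question unchanged.

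Next, compare each pulsed sample with its own dark control. The readout is band position, so a difference in PIF1 abundance between the lines does not explain the result. Agreement across three seed batches makes a poor batch or a missed pulse unlikely.

You can conclude that the SPA genes, as a group, are needed for the normal rapid, red-light-induced phosphorylation of PIF1 seen as a mobility shift.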